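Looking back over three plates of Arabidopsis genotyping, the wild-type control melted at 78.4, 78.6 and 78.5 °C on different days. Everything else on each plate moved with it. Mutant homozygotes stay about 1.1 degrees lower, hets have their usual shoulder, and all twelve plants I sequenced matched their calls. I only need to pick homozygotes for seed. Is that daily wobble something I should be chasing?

No, your assay is working well. A spread of 0.2 °C between days is ordinary, and small differences in master mix, salt carried over with the DNA and the instrument's temperature control are enough to produce it. What matters is where each sample sits relative to the controls on its own plate. Your whole plate moves together, the 1.1 degree separation holds, and twelve out of twelve sequences agree with the calls.

Keep running a known wild type, a het, a mutant homozygote and a no-template control on every plate, ideally in duplicate and extracted the same way as the samples. Call against those, using both position and curve shape, so that you never depend on a fixed temperature cutoff. DNA from your sequenced plants makes ideal control material, so freeze a few aliquots.

For seed, choose plants that amplified normally and give a single clean transition overlying the mutant control. If one comes up several cycles late, falls between groups or has a hint of a shoulder, just pick another, or repeat it if plants are scarce. I would only start troubleshooting if replicate controls on the same plate disagreed enough to blur the groups.

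Go ahead and sleeve your homozygotes before the siliques shatter, and harvest each plant separately so that any later doubt affects only one packet. If they come from a segregating family, save seed from a wild-type sibling or two as well, since that gives you a matched control of the same seed age for phenotyping.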